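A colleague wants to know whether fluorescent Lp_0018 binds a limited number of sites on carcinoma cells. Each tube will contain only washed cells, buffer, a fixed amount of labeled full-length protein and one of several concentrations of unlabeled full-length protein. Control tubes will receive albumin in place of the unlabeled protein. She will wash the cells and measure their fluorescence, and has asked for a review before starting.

The signal in this experiment comes from labeled protein molecules that stay on the cells through washing. When sites are limited, unlabeled molecules take a growing share of them as their concentration rises, and fluorescence declines toward a background level.

Full-length Lp_0018 does cause trouble when the thing being counted is attached Lactobacillus plantarum. It binds the bacterium as well as the carcinoma cell and joins the two, so an intended blocker drives attachment sharply upward. That experiment calls for the substrate-binding domain, which does not bind bacteria, with the complete protein as a comparison.

Her tubes, however, hold just host cells, buffer and protein. There are no bacteria to be joined to anything, and the readout is the protein itself. The unlabeled full-length molecule is the proper competitor because it matches the probe.

She should subtract the fluorescence of unstained cells, plot the remainder against competitor concentration, and read a decline that albumin does not produce as evidence of saturable binding. The plan can proceed as written.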